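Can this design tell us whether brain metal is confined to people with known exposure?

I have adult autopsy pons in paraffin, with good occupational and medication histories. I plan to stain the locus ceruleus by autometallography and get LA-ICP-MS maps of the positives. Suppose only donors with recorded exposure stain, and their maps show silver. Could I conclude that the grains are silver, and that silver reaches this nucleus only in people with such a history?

Grains arise where the developer amplifies certain inorganic deposits, whereas a map records each element above its detection limit in whatever form it occurs. Your plan supports neither conclusion.

The larger problem is that your donors without recorded exposure would never be mapped. In paraffin locus ceruleus, something like half or more of stain-negative adults map silver, mercury or bismuth, and silver is the most frequent. Your population's rate may vary, but you would be declaring silver absent on a test that often misses it. Stained cases can also map none of the three, so reversing the order won't help.

Also, a silver-only map leaves room for grains containing mercury below the mapping limit. Remove silver from a neighbouring section with potassium cyanide, observing cyanide safety procedures, and repeat the stain. Losing the grains supports silver, while keeping them points to mercury or bismuth.

Stain and map everyone on adjacent sections, matching sides, and only then compare the results with the histories.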